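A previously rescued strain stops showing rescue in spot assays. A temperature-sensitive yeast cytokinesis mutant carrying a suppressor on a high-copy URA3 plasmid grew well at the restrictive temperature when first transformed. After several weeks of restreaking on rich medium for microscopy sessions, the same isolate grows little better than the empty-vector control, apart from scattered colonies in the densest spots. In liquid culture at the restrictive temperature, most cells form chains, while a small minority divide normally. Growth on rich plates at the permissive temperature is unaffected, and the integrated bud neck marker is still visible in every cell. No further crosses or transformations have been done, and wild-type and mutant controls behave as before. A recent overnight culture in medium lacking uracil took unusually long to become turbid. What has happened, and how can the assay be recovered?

Most of the cells have almost certainly lost the plasmid. High-copy 2-micron plasmids are lost at up to a few percent per generation without selection, and plasmid-free cells take over faster if the insert slows growth. The remaining carriers explain the scattered colonies, the few normal divisions and the long lag without uracil. The neck marker persists because it is integrated.

To confirm this, spread about 200 cells on YPD at the permissive temperature, then replica plate to medium lacking uracil at that temperature and to YPD at the restrictive temperature. Expect only a minority to be Ura+, and those same colonies to show rescue.

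The cleanest recovery is to streak an early frozen stock on medium lacking uracil, or to retransform the original mutant with suppressor and empty vector in parallel. Selecting Ura+ colonies from the current culture also works if neither is available. Do this at the permissive temperature, and avoid the survivors on the restrictive plates, which could include spontaneous suppressors.

Grow three or four independent colonies under selection, adjust to an OD600 of about 0.5, and spot tenfold dilutions on plates lacking uracil at both temperatures for two to three days. The wild-type and mutant controls both need empty vector to grow on these plates.

If Ura+ isolates still fail while fresh transformants rescue, suspect a rearranged insert and discard the old isolate. If fresh transformants fail too, check the plasmid stock by digestion or sequencing.

Freeze good transformants in 15% glycerol straight away and restart from that stock every couple of weeks. Grow the microscopy cultures in synthetic medium lacking uracil as well, which has the bonus of lower background fluorescence than YPD. A few chains will remain even then, because plasmid-free cells continually arise under selection.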